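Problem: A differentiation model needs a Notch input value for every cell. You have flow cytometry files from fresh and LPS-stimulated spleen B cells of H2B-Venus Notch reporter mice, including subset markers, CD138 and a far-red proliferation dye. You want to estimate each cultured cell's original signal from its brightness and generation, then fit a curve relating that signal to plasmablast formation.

Among B cells that have divided equally often, the more differentiated ones are more frequently Venus-low. Multiplying fluorescence by 2^n to undo n divisions can therefore underestimate plasmablast signaling history and make Notch look inhibitory.

To diagnose this, plot Venus against the dye, select one generation, and compare Venus-low percentages across CD138 bins. If they climb, do not use back-calculated brightness as the input.

Check the fresh samples too. Roughly half of marginal zone cells start dim despite abundant Hes1, and these seem readier to differentiate. Gate at the histogram valley, recording the dim share and bright median.

Rebuild the model around separately cultured bright and dim founders, measuring Hes1 or Dtx1 in each, although neither is exclusive to Notch. With background subtracted, dilution predicts F0/2^n from starting fluorescence F0. While that prediction exceeds background, a shortfall suggests extra loss and a surplus suggests synthesis. Support for this effect is correlative and limited to one reporter line, so determine its size in your cultures.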